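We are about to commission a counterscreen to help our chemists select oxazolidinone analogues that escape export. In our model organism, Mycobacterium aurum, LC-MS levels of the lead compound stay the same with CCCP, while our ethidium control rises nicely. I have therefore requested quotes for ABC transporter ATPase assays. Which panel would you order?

Hold the order, because it could steer your chemistry around the wrong pump. CCCP can raise ethidium yet miss drug efflux linked to a proton-driven family, although how often is unknown. First knock down candidates of both energy classes. Measure your lead in live and paraformaldehyde-fixed portions, calculating knockdown over control accumulation for each. Fixation stops pumping, so a live-only increase suggests export, whereas increases in both suggest envelope damage. Confirm that active transporter reverses the increase and an equally expressed inactive mutant does not. Build the counterscreen around whichever passes.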